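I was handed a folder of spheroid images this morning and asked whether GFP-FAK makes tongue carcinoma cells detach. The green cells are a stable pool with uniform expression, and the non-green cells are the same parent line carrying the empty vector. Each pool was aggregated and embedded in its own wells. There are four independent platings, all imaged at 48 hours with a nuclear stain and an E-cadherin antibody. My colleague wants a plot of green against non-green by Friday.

My first question is whether the non-green cells make a fair baseline. They would not if they sat among expressing cells, as they do after a partial transfection. Shared junctions, matrix and medium could then let the transgene affect them, and if they detached more than the green cells, a construct that promoted escape would appear to prevent it.

Here, though, each pool had its own wells. The non-green cells never met a GFP-FAK cell or its medium, so the requested comparison is sound and I will go ahead with it.

1. I will confirm that starting spheroid sizes were similar and that the imaging settings were the same for both pools.
2. I will hide the file names and use the nuclear and E-cadherin channels to mark each cell as interior, edge or detached. A cell counts as detached when it has no contact with the main body or its strands.
3. For each pool in each plating, I will divide the number of detached cells by the number counted.
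4. I will subtract the non-green fraction from the green fraction within each plating. A difference still works if nothing leaves the control spheroids.
5. I will compare junctional E-cadherin between the pools, interior with interior and edge with edge, because staining can vary with position.
6. I will plot the four pairs and report their mean difference with a confidence interval. The platings are my replicates, however many cells I count.

If the difference is reliably above zero, I will report that the GFP-FAK pool detaches more than the empty-vector pool. If it is below zero, I can take that at face value too. The folder already holds what I need for Friday's plot, so I can start counting this afternoon.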